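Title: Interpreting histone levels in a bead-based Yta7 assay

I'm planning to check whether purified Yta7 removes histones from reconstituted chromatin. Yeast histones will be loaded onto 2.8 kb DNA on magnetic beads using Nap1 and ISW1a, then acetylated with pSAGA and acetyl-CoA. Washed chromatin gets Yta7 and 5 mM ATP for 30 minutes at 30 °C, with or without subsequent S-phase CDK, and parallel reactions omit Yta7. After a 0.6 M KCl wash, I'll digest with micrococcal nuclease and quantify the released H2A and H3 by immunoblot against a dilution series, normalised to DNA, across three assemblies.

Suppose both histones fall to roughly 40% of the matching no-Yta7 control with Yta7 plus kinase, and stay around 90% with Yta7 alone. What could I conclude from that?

For this result to mislead you despite good controls, something would have to lower the histone signal only when Yta7 and kinase are together. The salt wash is the first place I would look, since it weakens histone binding to DNA. However, 0.6 M is only approaching the range where H2A–H2B dimers leave, and H3–H4 generally needs more than 1 M. Your matching controls get the same wash, so background stripping is accounted for. The wash could finish removing histones that Yta7 had loosened, but making H3 that salt-sensitive would itself require substantial nucleosome disruption.

The other step those controls could miss is recovery. Phosphorylated Yta7 might remain on the chromatin and hinder nuclease digestion, leaving histones on the beads. It would have to survive the salt wash and hold back more than half the histones without a matching fall in your DNA measurement. That seems unlikely, and boiling the digested beads in SDS would reveal it. Simple loss of beads or template is covered by your DNA normalisation, while the kinase-only reaction covers effects of CDK on the chromatin itself.

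You could therefore conclude that Yta7 promotes histone removal from this acetylated chromatin and is strongly stimulated by S-phase CDK, with about 60% loss compared with about 10% without kinase. The parallel fall in H3 and H2A supports disassembly of whole nucleosomes, as measured after the salt wash, rather than dimer loss alone. I wouldn't claim basal activity from the 90% value, which is within ordinary immunoblot variation. Showing that the effect requires Yta7's own ATP hydrolysis and its direct phosphorylation would take ATPase-dead and phosphosite mutants, but your main conclusion stands without them.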